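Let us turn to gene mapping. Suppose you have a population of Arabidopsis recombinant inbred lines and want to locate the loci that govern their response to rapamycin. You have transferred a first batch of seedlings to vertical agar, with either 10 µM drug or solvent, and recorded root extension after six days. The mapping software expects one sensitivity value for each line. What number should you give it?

Give it a value from the days when the drug is working. Rapamycin's effect on agar can vanish within two days, perhaps through precipitation, so six-day totals squeeze together the very differences you hope to map. Evidence for this fading is slim, so pilot it with the parents. Mark root tips every 24 hours, and divide each day's mean treated growth by the same line's solvent growth that day. If that ratio returns towards one, fix a window before the rebound, probably the first two days, and map every line's ratio from that window.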